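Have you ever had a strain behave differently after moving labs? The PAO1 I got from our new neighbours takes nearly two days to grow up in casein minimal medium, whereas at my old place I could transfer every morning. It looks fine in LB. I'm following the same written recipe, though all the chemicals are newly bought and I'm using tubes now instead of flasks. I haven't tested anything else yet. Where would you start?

I'd start with aeration, since tubes can transfer far less oxygen than flasks, though PAO1 sublines are well known to differ between labs. Run these side by side from one washed preculture, starting at an OD600 of about 0.05.

1. Compare your current tubes with 25 ml in a 250 ml flask at 37 °C and 200 to 250 rpm. If the flask wins, switch back, or use 2 to 3 ml in wide, tilted, loosely capped tubes.
2. Add 0.01 to 0.05% casamino acids to another flask. Rescue suggests a start-up problem, perhaps because the new casein has fewer free peptides to feed cells until protease accumulates. Check that you bought the same form, as sodium caseinate dissolves much more readily than plain casein.
3. Supplement a third flask with about 0.1 mM calcium and a few micromolar each of zinc and iron. Elastase needs calcium and zinc, and purer chemicals or water can remove unlisted trace metals.
4. Streak on skim milk agar, ideally beside your old PAO1. Small or mixed halos suggest a quorum sensing defect, which LB would hide.

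If nothing restores overnight growth, ask your old lab for their strain and some casein, and test both strains on both batches. If only the new strain lags despite normal halos, check for an rpoS defect, which deprives cells of an aminopeptidase needed on casein. Poor growth with N-acetyl-L-glutamate as the sole nitrogen source suggests this, and sequencing rpoS can confirm it.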